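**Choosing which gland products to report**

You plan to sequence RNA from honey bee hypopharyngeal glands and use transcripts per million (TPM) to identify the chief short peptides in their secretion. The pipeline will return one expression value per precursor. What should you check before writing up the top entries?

Reads come from coding and untranslated regions alike, and TPM pools them. Excess coverage in a long 3′ untranslated region can therefore promote a gene whose peptide is scarce. Two ant venom genes show this, so check your bee candidates.

Inspect their alignments and boundaries. Compare mean 3′ untranslated depth divided by mean coding depth against well-expressed, length-matched transcripts in that library. If all are skewed, address library bias. If one stands apart and maps correctly, try a second ranking by aligned coding bases over coding length. It may predict no better, so keep both and measure disputed peptides before calling them chief products.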